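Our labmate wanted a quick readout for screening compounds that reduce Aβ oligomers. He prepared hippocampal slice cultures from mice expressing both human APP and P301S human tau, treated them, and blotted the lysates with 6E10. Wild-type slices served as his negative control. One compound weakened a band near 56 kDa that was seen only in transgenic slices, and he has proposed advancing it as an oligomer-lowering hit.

Run slices from mice with the same human tau transgene but no human APP on the same blot before advancing the compound. Match culture age, treatment and extraction. Brain lysate of that genotype can give a 6E10 band near 55 kDa, so a compound that lowers tau might appear to lower oligomers. Wild-type slices cannot expose this, because they lack both transgenes. Cross-reaction with tau remains an unconfirmed explanation, and whether cultured slices give the band is something this control must establish.

He should also probe a duplicate for total human tau, comparing its position and its response to treatment. An empty control lane is informative only if it contains at least as much tau as the screening samples. A secondary-only blot should include the new lysate too.

If the band appears without human APP, he should drop it from the oligomer score until it is identified, and should not subtract the control value. Tau immunodepletion beside a mock depletion, together with Aβ end-specific antibodies, can then help show what the compound changed.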